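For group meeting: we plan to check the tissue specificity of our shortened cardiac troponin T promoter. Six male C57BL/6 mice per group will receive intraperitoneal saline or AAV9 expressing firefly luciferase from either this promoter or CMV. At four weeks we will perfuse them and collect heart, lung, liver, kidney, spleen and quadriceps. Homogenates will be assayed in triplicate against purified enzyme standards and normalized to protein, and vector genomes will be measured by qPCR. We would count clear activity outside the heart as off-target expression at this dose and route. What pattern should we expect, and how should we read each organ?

We should expect the troponin promoter to give its strongest activity in heart, with liver the likeliest second site. Vector absorbed from the peritoneum passes largely through the liver, which will probably retain far more genomes per cell than the heart. Even a slight leak from that many templates could give a clear signal. CMV should be broader, strong in heart and evident in quadriceps, though its liver activity may have faded by four weeks.

Would liver signal unfairly condemn the promoter? At a much lower dose it might vanish, and at a much higher one other organs might join it. But we are only claiming off-target expression at this dose and route, so it would count, and qPCR will help us distinguish weak transcription from many genomes from stronger transcription from few.

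Could enzyme made in the heart turn up elsewhere? Firefly luciferase stays inside cells and we are perfusing, so that seems unlikely. Residual hemoglobin could dim the spleen reading, but probably not enough to hide substantial expression. Very bright hearts could exceed the assay's linear range, which our standards will reveal. A misplaced injection should show up as low genome counts throughout that mouse.

The negatives need more thought, because a promoter cannot leak where it never arrived. Quadriceps is our most informative test of cardiac versus skeletal muscle specificity, provided it contains genomes and CMV is active there. Lung and kidney will probably be low with both vectors, and spleen may hold genomes that were cleared without ever expressing. A little lung activity could come from cardiac muscle around the pulmonary veins, although it would still be outside the heart.

We'll go ahead as planned. Activity clearly above saline in any noncardiac organ counts as off-target expression. Silence with genomes present and CMV active supports promoter restriction, while silence with both vectors tells us only that the organ is spared under these conditions.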